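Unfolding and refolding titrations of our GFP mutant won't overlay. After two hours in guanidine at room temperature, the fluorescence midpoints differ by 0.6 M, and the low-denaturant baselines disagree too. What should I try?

Incubate much longer, because the likeliest problem is that neither curve has reached equilibrium. GFP can take days to weeks near the midpoint. Keep both series sealed and dark at constant temperature, and read them at 1, 3, 7 and 14 days. Midpoints that move together confirm slow equilibration.

If the refolding baseline stays low, suspect aggregation or cysteine oxidation. Try tenfold less protein, around 0.1 µM in low-binding tubes, with and without 1 mM TCEP. Better fractional recovery on dilution points to aggregation, while rescue by TCEP points to disulfides. Add the unfolded stock to buffer with rapid mixing.

Also rule out mismatched samples. Count the guanidine carried over with the unfolded stock, verify concentrations by refractive index, and match protein concentration and final pH. Some GFP variants are quenched by chloride, which a native sample in equivalent NaCl will reveal. If matched samples end up brighter refolded than native, some immature protein may be maturing after refolding, so check for a gain in chromophore absorbance at 447 nm in 0.1 M NaOH.

For a quick screen, use just one low and one midpoint concentration in each direction. If convergence is too slow, try both series at 37 °C. If the gap persists, you may have the long-lived hysteresis known for GFP. In that case, report apparent midpoints at a stated time, or compare unfolding rates with the parent, rather than fitting a free energy.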